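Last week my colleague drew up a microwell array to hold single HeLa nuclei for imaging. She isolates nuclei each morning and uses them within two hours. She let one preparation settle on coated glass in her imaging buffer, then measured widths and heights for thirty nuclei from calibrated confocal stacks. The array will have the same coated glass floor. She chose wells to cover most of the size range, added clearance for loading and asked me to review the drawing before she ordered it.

My main check was whether the nuclei she measured represent the ones she will load. That can fail when a device is drawn from fresh nuclei and then supplied from a stock kept at −80 °C in 70% glycerol. Such nuclei can remain about a quarter narrower and a third shorter even after dilution into their original buffer, leaving the wells too roomy.

Her nuclei, however, are isolated on the morning of use. Neither the measured sample nor the working samples go through storage, so there is no storage shrinkage to allow for. Scaling the drawing down would only make the wells too tight, and a comparison with thawed nuclei would tell her nothing she needs.

The remaining checks were routine. Width should be the average of the long and short axes. Height should be measured separately, as she did, because adhesion flattens nuclei. Her buffer and surface match the device, and she allowed for the spread of sizes before adding clearance. I told her to order the array as drawn.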